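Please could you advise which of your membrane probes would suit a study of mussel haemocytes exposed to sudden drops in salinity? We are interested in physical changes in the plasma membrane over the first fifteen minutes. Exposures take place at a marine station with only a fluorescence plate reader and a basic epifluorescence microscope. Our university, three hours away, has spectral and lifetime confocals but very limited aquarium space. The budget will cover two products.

I would choose NR12A for live measurements at the station and Flipper-TR for lifetime imaging at the university.

- NR12A reports outer leaflet lipid packing through an emission shift, which suits your plate reader. Start with 50 to 100 nM for seven minutes, excite near 520 nm, and record the 570/630 nm emission ratio every 30 seconds. Wash off haemolymph first, since proteins bind the dye, and check surface staining on your microscope. NR12S is a good substitute.
- Flipper-TR responds to membrane tension and packing, but requires lifetime imaging. Start with 1 µM for 15 minutes, using 488 nm excitation and 575 to 625 nm detection.

Flipper lifetime differences can survive fixation, so you could fix at the station and image later. Stain haemocytes alive before lowering the salinity, then fix at 0, 2, 5 and 15 minutes in 4% paraformaldehyde for 15 minutes, matching the fixative's salinity to each exposure. Rinse twice, image after a consistent delay, and report changes relative to identically fixed controls. This is unproven for haemocytes and stored samples, so first check that cells fixed while swollen in half-strength seawater still read above full-strength controls after the journey.

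If they don't, take mussels to the university damp in a cool box, withdraw haemocytes that day, and lower the salinity on the microscope. This needs no aquarium.

Pilot both probes in seawater, keeping dye concentration constant and including cell-free blanks at each salinity. Mussels close their valves when salinity drops, so if you expose whole animals, measure haemolymph osmolality to learn what the cells actually experienced.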